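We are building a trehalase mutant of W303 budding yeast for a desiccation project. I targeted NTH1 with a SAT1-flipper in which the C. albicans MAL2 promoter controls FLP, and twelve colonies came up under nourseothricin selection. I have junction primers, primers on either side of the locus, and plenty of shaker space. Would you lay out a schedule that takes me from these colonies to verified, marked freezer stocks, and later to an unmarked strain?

Do all the growing on selective plates for as long as you need the marker. With this cassette integrated, S. cerevisiae grows on nourseothricin agar but poorly in nourseothricin broth, so shaken selective cultures could leave you short of cells from perfectly good clones. Plain broth has its own drawback: glucose does not fully silence this promoter, and cells that excise the cassette can build up.

1. Streak the twelve candidates and the parent on YPD agar with 10 or 75 µg/mL nourseothricin. Continue with a dose that blocks the parent and lets the candidates grow well. The 100 µg/mL used for natMX may not suit this marker.
2. Allow two to three days at 28–30 °C for colonies to form.
3. Spread one colony per candidate over roughly 2 × 2 cm of fresh selective agar, and incubate for another day or two. Add patches if you need more material.
4. Scrape part of each patch into 15% glycerol for storage at −80 °C, and part into water for DNA extraction. Revive these stocks on selective agar.
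5. Amplify both junctions. Run the flanking primers too, because the short excision product reveals a mixture that junction PCR would miss.
6. Plate equal volumes of diluted cells on selective and plain YPD. The selective count divided by the plain count estimates the fraction retaining the cassette.
7. When you want the unmarked strain, grow a verified clone overnight in drug-free YP-maltose at 28 °C, then plate on YP-maltose for three days. Streak colonies on YPD with and without 10 µg/mL nourseothricin, and confirm the sensitive ones by PCR.

If an earlier step demands liquid, keep it brief, omit the drug and regard the culture as possibly mixed. The broth problem is a qualitative observation in W303 with no proven cause, and the patch timings are only a guide, so judge the harvest by eye.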